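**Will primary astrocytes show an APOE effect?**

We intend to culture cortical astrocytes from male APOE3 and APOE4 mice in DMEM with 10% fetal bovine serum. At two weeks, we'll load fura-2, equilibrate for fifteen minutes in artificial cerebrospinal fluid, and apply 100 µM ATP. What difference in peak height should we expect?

**Best answer**

Your equilibration puts both genotypes into unfamiliar surroundings just before testing. Identical handling needn't cancel out, because different cells can react differently. Routine saline dilution kills trehalose-deficient yeast, probably osmotically, skewing comparisons with normal strains.

Your bath could likewise affect one genotype, so I suspect you'll see little difference even if one exists. The direction comes from immortalized astrocytes, where 2-5 minutes without serum raises APOE3 peaks to APOE4 levels, erasing a roughly 2.5-fold gap, probably through lipoprotein withdrawal.

That isn't established for primary cultures, so run both baths. Keep 10% serum in one set's washes, 20-30 minute recovery, perfusate and ATP. Give another set five serum-free minutes, and return some coverslips to serum for five. A reversible rise confined to APOE3 would tell you to keep serum in.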